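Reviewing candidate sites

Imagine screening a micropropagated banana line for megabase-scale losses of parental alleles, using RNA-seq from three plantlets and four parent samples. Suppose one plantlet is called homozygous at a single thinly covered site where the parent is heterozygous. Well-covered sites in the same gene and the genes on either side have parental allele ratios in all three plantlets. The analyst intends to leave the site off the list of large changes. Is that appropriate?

It is appropriate. A call confined to one plantlet deserves protection when it belongs to a cluster extending over neighboring genes. Banana plantlets of a single cultured line can carry different large losses, and rejecting such a cluster because the other replicates lack it can remove a real and even common event.

Here the surrounding sites settle the matter. A megabase-scale event affects linked sites together, whether it arises by deletion or by recombination. In this plantlet, sites within the same gene and on both flanks retain the parent's ratios at good depth. There is therefore no large loss at this position for a filter to erase.

Thin coverage offers an ordinary way to obtain such a call. In a triploid, an allele on one chromosome copy is expected in roughly a third of the reads, and a small handful of reads can miss it altogether.

The site gives no reason to survey dozens of plants or to dissect organs. Discard it under the normal depth filter and continue along the chromosome.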